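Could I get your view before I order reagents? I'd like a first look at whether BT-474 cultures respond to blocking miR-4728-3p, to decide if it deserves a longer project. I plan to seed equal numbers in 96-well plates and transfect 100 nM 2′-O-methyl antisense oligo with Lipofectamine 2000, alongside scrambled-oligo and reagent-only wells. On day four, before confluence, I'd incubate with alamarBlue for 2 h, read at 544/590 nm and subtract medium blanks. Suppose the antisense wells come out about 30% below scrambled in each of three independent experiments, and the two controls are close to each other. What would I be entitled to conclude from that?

If this result eventually led you astray despite clean controls, I would look first at the step from fluorescence to cell number. AlamarBlue measures reducing activity, so the same number of cells, each 30% less active, would give your result. Some metabolic contribution is plausible, but accounting for the whole difference would take a substantial, sustained change in each cell. That would itself be a response worth following, so it affects your wording more than your decision. A two-hour incubation in subconfluent wells is also unlikely to exhaust the dye.

The other thing your controls cannot see is an effect peculiar to the antisense sequence. Agreement between scrambled and reagent-only wells argues against general oligo toxicity, but it doesn't exclude binding to another RNA. The obvious candidate is HER2 pre-mRNA, because this microRNA comes from the end of a HER2 intron and BT-474 cells depend on HER2. Enough oligo would have to reach the nucleus and compete with splicing to reduce signalling appreciably. That is credible enough to check before claiming a mechanism, but a pilot needn't settle it.

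I would order the reagents. With that outcome, you could conclude that the antisense oligo reproducibly lowers the viable-cell metabolic signal of BT-474 cultures by about 30% at day four relative to scrambled, most likely reflecting fewer cells, and that this justifies a longer project. You couldn't yet distinguish slower division from death or altered metabolism, or be certain that loss of the microRNA is responsible. I would begin the follow-up with direct cell counts, a reporter confirming miR-4728-3p inhibition, and a check of HER2 splicing and protein.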